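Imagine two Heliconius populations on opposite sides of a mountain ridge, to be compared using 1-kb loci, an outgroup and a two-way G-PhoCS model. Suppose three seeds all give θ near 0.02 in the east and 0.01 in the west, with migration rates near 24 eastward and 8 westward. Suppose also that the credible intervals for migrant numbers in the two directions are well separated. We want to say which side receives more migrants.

Sequence differences accumulate through mutation, so the model measures both population size and migration against the mutation rate per generation, μ. Size appears as θ = 4Nμ. Migration appears as M = m / μ, where m is the fraction of the receiving population made up of new migrants each generation.

Multiplying cancels μ and leaves 4Nm. The effective number of migrants is therefore M times the recipient's θ, divided by four.

For the east, this gives 24 × 0.02 / 4 = 0.12 per generation. For the west, it gives 8 × 0.01 / 4 = 0.02.

This is the scale on which to judge the fit. In Heliconius and in simulations, G-PhoCS runs stop agreeing on amount and direction when Nm rises past approximately 1, and a directional claim then needs support from matched simulations. Here even the larger value is only about an eighth of that level, and the seeds already agree.

Report the asymmetry in the ordinary way: about 0.12 migrants per generation eastward and 0.02 westward, each with its credible interval.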